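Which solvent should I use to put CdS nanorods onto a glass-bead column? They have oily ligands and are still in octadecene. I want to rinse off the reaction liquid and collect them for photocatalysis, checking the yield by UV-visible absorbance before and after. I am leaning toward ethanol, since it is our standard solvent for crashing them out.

Try methanol first, with silanized nonporous beads. It leaves octadecene as a separate phase, and CdSe/ZnS dots loaded that way are retained. Wash with methanol followed by ethanol, then elute with hexane. Crashing out needn't mean sticking: ethanol clumps of those dots don't visibly cling to flat slides, though nobody should claim from that alone that columns can't hold them.

This is established for one CdSe/ZnS crude containing oleylamine, so test your rods on a small column, comparing dilution-corrected absorbance times volume across feed, waste and product. If they're retained, use methanol. Otherwise, change solvent or coating, or centrifuge.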